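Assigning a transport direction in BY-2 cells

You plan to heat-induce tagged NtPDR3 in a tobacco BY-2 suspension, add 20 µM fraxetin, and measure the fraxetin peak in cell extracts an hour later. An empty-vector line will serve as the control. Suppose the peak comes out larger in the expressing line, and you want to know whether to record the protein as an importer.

Measure fraxetin together with its conjugates, in both cells and medium, before recording a direction. Control cells glycosylate more than half the compound within the hour, so the parent peak misses much of what they hold. Exporting cells can contain more free fraxetin while storing about fivefold less glycoside, with most of the difference appearing free in the medium.

1. Locate conjugates by LC-MS of fed and unfed cells, looking for gains of 162.053 Da per hexose.
2. Feed both lines at equal density after the same heat treatment.
3. Filter, freeze both fractions immediately, and extract the cells in acidified methanol.
4. Quantify all forms, calibrating glycosides against fraxin, and total the moles in cells (C) and medium (M).
5. Calculate retention, C/(C + M). Also compare recovery, (C + M)/amount added, because uneven losses can resemble transport.

Slower conjugation also lowers retention, so confirmation takes independent evidence, such as reduced secretion from silenced plants. With comparable recovery, lower retention and more compound in the medium, record likely export despite the larger peak.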